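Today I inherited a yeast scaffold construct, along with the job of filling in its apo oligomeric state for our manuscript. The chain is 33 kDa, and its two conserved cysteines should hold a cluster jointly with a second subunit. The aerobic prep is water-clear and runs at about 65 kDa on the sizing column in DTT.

I can't write "dimer" yet, because a colorless stray metal could be bridging those cysteines despite the DTT. I'll strip an aliquot overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and size it against untreated protein at equal concentration. I also need a folded cysteine-to-alanine mutant, and anaerobic cluster add-back once the chelator is gone. If stripping gives monomer, the mutant stays monomeric throughout, and add-back restores a colored wild-type dimer, I'll write "monomer that dimerizes on cluster binding."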